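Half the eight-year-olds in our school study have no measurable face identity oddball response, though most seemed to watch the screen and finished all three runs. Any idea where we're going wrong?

Most likely you have too little clean signal for an individual test. The identity response is small, and children have much more slow background EEG and movement around its first harmonics, so three runs can fall short even when they cooperate.

The quickest check is to compare responders and nonresponders on noise in the neighbouring bins and on the base response. Higher noise suggests movement or poor contact. A weak base response suggests poor looking or faulty timing. A strong base response with ordinary noise points towards the faces or the analysis.

For noise, collect six to eight runs of about 40 seconds, with breaks, supported feet and good contact behind the ears. For looking, sit someone beside the child, make the fixation task a game, and use video to reject runs, since facing the screen doesn't guarantee looking at the faces.

Next, measure the faces as shown at school. A laptop or a child leaning back can shrink them enough to weaken identity responses while leaving the base response obvious. At around 3 degrees, even adults often miss significance in a short recording. Aim for a face about 7 to 8.5 degrees tall, or roughly 7.5 to 9 cm at 60 cm, with fixation just below the top of the nose. These are adult settings, so try them on a few children first. Avoid window glare, check for dropped frames, and make sure children wear their glasses.

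You may also rescue existing data. Crop to whole oddball cycles, average runs in the time domain, and sum harmonics before calculating z. For a 6 Hz and 1.2 Hz design, use harmonics through 7.2 Hz, excluding 6 Hz, and consider omitting 1.2 Hz if it is mostly noise at group level. Use both occipitotemporal regions, as children can be less right-lateralised, and apply one rule to everyone, usually z above 1.64. A peak in the nonresponders' averaged spectrum suggests weak responses are being missed.

Before returning, run two adults on the school setup. If they fail too, fix the setup. If only children struggle, pilot a slower rate or more distinctive faces, and analyse amplitudes continuously, keeping the nonsignificant children.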